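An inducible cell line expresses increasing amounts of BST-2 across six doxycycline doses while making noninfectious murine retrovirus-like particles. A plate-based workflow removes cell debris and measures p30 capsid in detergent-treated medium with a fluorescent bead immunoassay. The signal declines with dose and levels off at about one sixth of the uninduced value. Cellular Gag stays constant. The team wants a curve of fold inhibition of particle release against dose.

Begin with what the beads capture. At dose d, the antigen in the medium is T(d) = P(d) + S(d), where P came from particles and S was already free. The antibodies recognize both.

BST-2 reduces P but need not affect S. As P shrinks, T approaches S, so the signal can flatten while particle release is still falling. A plateau near sixfold could thus accompany particle inhibition of twenty- to fortyfold.

Define the pelletable fraction as f(d) = P(d) / T(d). Substituting P = fT gives

P(0) / P(d) = [T(0) / T(d)] × [f(0) / f(d)].

The plate supplies only the first bracket. The second exceeds one whenever restriction leaves a greater share of the antigen free, which makes the existing fold changes probable lower bounds. Constant cellular Gag tells us nothing about that second bracket, so it must be measured.

1. At every dose, including zero, retain some clarified medium before adding detergent, and ultracentrifuge equal volumes of the remainder through 20% sucrose.
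2. Read the input, pellet and unpelleted material on the beads, converting concentrations into amounts. Confirm that T = P + S, as pellet loss at high doses would mimic stronger inhibition.
3. Compute f separately at each dose.
4. Plot P(0) / P(d), with each amount divided by its cellular Gag. This represents particle number as long as Gag per particle remains comparable.
5. Cross-check by immunoblot, serially diluting the uninduced pellet until its capsid band equals that of an induced pellet. Look for altered Gag cleavage, which can change immunoassay detection.

The algebra is general, but experience of how much f changes is inconsistent across laboratories. If the measured f holds steady across doses, the original curve is adequate. Without those measurements, label the curve as fold reduction in supernatant p30 and derive no retention percentages from it.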